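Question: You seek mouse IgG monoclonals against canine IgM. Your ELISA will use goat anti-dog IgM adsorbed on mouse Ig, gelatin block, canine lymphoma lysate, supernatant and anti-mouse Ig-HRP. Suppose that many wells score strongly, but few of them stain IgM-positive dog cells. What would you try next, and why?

Model answer: The two tests differ by a capture layer, which touches the test antibody as well as the antigen. Such a layer can create positives by holding homologues of its target, particularly those scarce in the material used to adsorb it.

Anti-human IgM sera can hold mouse IgM in this way after adsorption on mouse Ig, probably owing to related μ chains. Anti-mouse Ig then reports IgM secretors whatever their specificity. The anti-dog serum may do likewise, in which case blaming epitopes hidden on cells would mean pursuing clones that never bound antigen.

I would isotype the hits and retest them, alongside irrelevant mouse IgM, without lysate. Coat-dependent IgM signals would confirm the suspicion. I would then rescreen the whole fusion with both the original conjugate and protein G-HRP, which misses mouse IgM. The protein G plates require F(ab')2 capture antibody, because intact goat IgG would itself be detected, and a lysate-only blank. Wells that require lysate and react with both detectors would go forward to cell staining.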